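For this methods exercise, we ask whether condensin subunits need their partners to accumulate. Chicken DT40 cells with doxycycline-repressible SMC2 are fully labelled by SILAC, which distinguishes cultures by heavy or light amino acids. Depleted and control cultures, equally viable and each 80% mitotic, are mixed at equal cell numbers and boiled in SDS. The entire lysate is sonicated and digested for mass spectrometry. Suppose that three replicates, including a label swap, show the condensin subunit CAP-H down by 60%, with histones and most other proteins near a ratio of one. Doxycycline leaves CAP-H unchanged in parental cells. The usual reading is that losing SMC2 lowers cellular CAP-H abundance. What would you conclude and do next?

The question is whether CAP-H could read 60% lower while its amount per cell stayed the same. The strongest candidate is relocation. SMC2 is known to be needed for condensin to associate with chromosomes, so a chromosome preparation would lose CAP-H even if every molecule survived in the cytoplasm. Here, however, whole cells are boiled in SDS and the entire lysate is sonicated and digested. There is no discarded fraction in which displaced or aggregated protein could hide.

Unequal mixing would shift histones and the bulk of the proteome along with CAP-H, yet these sit near one. A labelling artefact is answered by complete incorporation and the label swap. Losses during handling should affect both populations alike because the cells were combined before lysis. Altered phosphorylation could lower individual unmodified peptides, but is a strained explanation for a protein-level fall of this size, ordinarily estimated from several peptides.

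The decrease might instead be real but have another cause. Condensin depletion can disturb mitosis and eventually kill cells, but these cultures match in mitotic fraction and viability. Doxycycline could act on its own, but it leaves CAP-H unchanged in parental cells. Neither alternative fits the observations.

What remains open is how the decrease comes about. Degradation of an unpartnered subunit is plausible, since it is common among protein complexes, but reduced synthesis would give the same ratio. That ambiguity does not weaken the proposed reading, which concerns abundance and holds under either mechanism. Nor does the remaining 40% contradict it, as residual SMC2 or a partly stable free pool could account for that amount.

The usual reading can be accepted with high confidence: losing SMC2 lowers cellular CAP-H by about 60% in these predominantly mitotic DT40 cells, so CAP-H needs this partner to accumulate to its normal level. No additional control is required. The next step is to report the result and read the other condensin subunits from the existing dataset to see how far the dependence extends.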